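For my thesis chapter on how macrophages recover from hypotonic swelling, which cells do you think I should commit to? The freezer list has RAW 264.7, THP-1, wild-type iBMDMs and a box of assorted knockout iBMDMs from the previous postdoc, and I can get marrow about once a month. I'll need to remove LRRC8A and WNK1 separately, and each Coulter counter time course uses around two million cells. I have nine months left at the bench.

Commit to iBMDMs, ideally an ASC, NLRP3 or caspase-1 knockout from the postdoc's box. WNK1 restrains the NLRP3 inflammasome, and its knockouts appear to be lost from wild-type iBMDMs, probably through pyroptosis. Hypotonic swelling can also activate NLRP3. iBMDMs readily supply two million cells per run, can be edited, and let you confirm results in primary cells of the same species. Monthly marrow is too limiting for routine work, and differentiated THP-1 cells add variability and are awkward to lift. Keep RAW 264.7, which naturally lacks ASC, as your fallback.

1. In month one, test for mycoplasma and confirm that your line recovers like wild-type iBMDMs after a shift from about 300 to 200 mOsm/kg, following them for 30 minutes at a fixed temperature. Check the box for your targets too, but use any line only if you can verify the genotype and find its parent. If none suits, knock out ASC yourself.
2. In months two and three, electroporate Cas9 ribonucleoproteins, using two independent guides per gene and a control guide, all in the same parent. Verify by sequencing and blotting, and freeze early. Pools above roughly 80% knockout will do, with cloning reserved for poor editing.
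3. In months four to six, collect the time courses and attempt rescue. LRRC8A loss should blunt recovery, making it your benchmark. Keep its re-expression low, because excess can suppress channel activity.
4. In months seven and eight, repeat the key result in edited primary macrophages from three mice, leaving month nine spare. Check propidium iodide uptake, since pyroptotic swelling can mimic failed recovery.

WNK1 remains the main risk, so recheck that knockouts persist. If they are overtaken, edit plenty of cells and assay within about a week. Compare with acute WNK463 treatment, remembering that it inhibits all WNKs. Growing cells on untreated plastic and lifting with EDTA will reduce the clumps and debris that spoil Coulter traces.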